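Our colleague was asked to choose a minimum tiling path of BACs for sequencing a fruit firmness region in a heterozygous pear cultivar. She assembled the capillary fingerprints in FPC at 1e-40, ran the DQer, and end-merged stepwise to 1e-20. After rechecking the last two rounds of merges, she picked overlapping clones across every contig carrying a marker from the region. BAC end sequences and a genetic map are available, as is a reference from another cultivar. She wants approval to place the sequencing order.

The order should wait until the contigs have been checked against independent anchors. A tiling path follows a false join as readily as a true overlap, so she could be paying to sequence another chromosome.

Her review assumes that the DQer settled the questionable (Q) clones. It only retries contigs at stricter cutoffs, and false joins with strong band sharing survive with their Q clones. These joins can form in the stringent initial build, which a review of merges never examines. She should proceed as follows.

1. Divide Q clones by total clones for each final contig, and rank the results. Start above roughly 20%, or twice the map average, discounting tiny contigs with one Q clone.

2. Add contigs with markers from different linkage groups, Q-rich ones first, plus some random low-Q contigs and late merges.

3. Align repeat-masked BAC ends to the reference. Keep clones whose ends map unambiguously, in consistent orientation, within about twice the mean insert length. Since she already has the sequences, she should screen every contig and use the ranking to order her inspection.

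4. Call a chimera when at least two clones anchor to one chromosome and at least two others to another. Look for distant clusters within a chromosome too. Apparent duplicates aligning to the same interval can simply be the two haplotypes.

5. Where just one clone disagrees, remove it or correct its marker assignment, and retain the contig.

6. Try rebuilding confirmed chimeras at 1e-60, but expect most to hold together. Split those by their anchors, verify that each piece maps to one region, and then pick the path again.

The Q threshold rests on little evidence, and results differ between labs. She should compare confirmation rates in high-Q and random contigs before reusing it, and never split on Q fraction alone.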